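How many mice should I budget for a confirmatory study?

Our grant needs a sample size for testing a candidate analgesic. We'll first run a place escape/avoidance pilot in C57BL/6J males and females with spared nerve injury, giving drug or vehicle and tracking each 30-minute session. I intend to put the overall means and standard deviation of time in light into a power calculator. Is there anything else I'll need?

**Best answer:** You'll need to know which animals have a response for the drug to reduce. Vehicle males of this strain can be expected to spend progressively more time in the light, but with a 1 g filament on day 11, females may show no detectable gain. Your overall means could build a diluted effect into the budget.

Split the pilot sessions into six equal bins and plot percent time in light by sex. Compute each animal's gain from the first bin to the last. Compare drug and vehicle gains only in a sex whose mean vehicle gain has a lower confidence limit above zero. Show any other sex's data as inconclusive, which is different from saying that the drug fails there.

Expect a male vehicle gain of around 15 points, so halving it means detecting about 7.5. For 80% power at a two-sided 5% level, allow approximately 16 × (SD/7.5)² mice per group, using the pilot SD of male gains.

Budget separately for each sex that rises, and add unstimulated injured groups of both sexes to distinguish avoidance from exploration or habituation.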